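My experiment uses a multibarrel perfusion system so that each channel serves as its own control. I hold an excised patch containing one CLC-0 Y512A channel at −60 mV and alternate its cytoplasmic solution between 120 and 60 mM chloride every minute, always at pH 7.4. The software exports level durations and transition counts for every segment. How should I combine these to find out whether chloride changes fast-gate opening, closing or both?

Pool the steady portions of the segments by concentration, but do not use the exported totals yet. Y512A keeps entering the slow-closed state, sometimes for less than 200 ms, and your software counts those visits as ordinary closures. Pairing will not cancel the error, because chloride can affect slow gating too and so mimic a change in fast opening.

For each concentration, draw the cumulative distribution of zero-current durations on semilog axes and fit its first straight stretch for τ₀. Reject all zero-current events longer than five times that value. Expect a threshold somewhere around 50 ms, but give each solution its own. Subtract the rejected events' entire durations and the steps into and out of them.

Using the corrected times T and counts N, indexed by the number of open pores, compare (N₀₁ + N₁₂)/(2T₀ + T₁) between solutions for opening and (N₂₁ + N₁₀)/(2T₂ + T₁) for closing. Report how much time each solution lost.

A real opening effect should also appear in N₁₂/T₁, which contains no zero-current time. If it does not, fit a model with inactivated states or repeat with C212S, which inactivates far less.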